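When yeast carrying a fluorescent reporter brighten after mating pheromone, it is easy to declare the promoter induced. However, pheromone can increase reporter protein even from promoters that it doesn't specifically regulate. The mechanism is unresolved, but identically treated cells with a constitutive promoter expose the general increase.

A related error arises with resazurin, a dye used to estimate cell number. Anti-androgens can strengthen its signal in hormone-starved prostate cancer monolayers that aren't growing, seemingly by increasing conversion per cell. Each assay multiplies the quantity of interest by a cellular efficiency, and the treatment changes that efficiency.

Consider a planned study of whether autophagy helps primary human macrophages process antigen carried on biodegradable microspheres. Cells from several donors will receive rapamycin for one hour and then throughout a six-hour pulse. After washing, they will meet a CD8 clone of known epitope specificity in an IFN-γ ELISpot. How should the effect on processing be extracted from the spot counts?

Spot counts also combine two things: the epitope supplied by processing, and the efficiency with which treated macrophages provoke T cells. The latter corresponds to reporter accumulation or dye conversion. If it declines, unchanged processing will look impaired, and a real improvement may disappear.

Such a decline can occur in B-cell lines, where rapamycin lowers even minimal-peptide responses despite washing and apparently normal viability, uptake and surface MHC-I. Whether macrophages share it must be tested. Counting cells, which rescues the dye assay, would not suffice. The useful control resembles the constitutive promoter, sharing the reporting steps while bypassing the process under study.

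Design for a possible net decrease, and load parallel macrophages with minimal peptide under vehicle and every drug dose. Titrate peptide and microspheres to similar, subsaturating spot counts. For each donor, divide the microsphere drug-to-vehicle ratio by the peptide ratio. Hypothetical ratios of 0.6 and 0.6 give one, suggesting general suppression alone. Test the logarithm of this quotient against zero across donors, measure labelled-microsphere uptake, and ascribe to processing only a departure that uptake leaves unexplained.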